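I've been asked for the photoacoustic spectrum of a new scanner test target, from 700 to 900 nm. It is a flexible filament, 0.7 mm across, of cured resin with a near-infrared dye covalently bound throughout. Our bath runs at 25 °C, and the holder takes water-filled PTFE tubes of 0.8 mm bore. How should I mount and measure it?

A narrow tube would put a lot of plastic next to very little dye. Surfaces can collect dissolved molecules through many weak contacts and change how they behave. That is probably why an enzyme that remodels sugar chains can look feeble on paper: it sticks to the fibres. In PTFE tubing, aqueous indocyanine green gathers on the wall and apparently aggregates, giving a ring-shaped image and a peak about 20 nm too red.

But those molecules have to travel to the wall, and mine are bonded into a solid. They can neither migrate nor pile up on the PTFE, so the tube really is just a holder.

I'll mount it the ordinary way, threading the filament into a tube and filling with water to exclude bubbles. Then I'll scan, average over the target, subtract background and correct for pulse energy at each wavelength.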